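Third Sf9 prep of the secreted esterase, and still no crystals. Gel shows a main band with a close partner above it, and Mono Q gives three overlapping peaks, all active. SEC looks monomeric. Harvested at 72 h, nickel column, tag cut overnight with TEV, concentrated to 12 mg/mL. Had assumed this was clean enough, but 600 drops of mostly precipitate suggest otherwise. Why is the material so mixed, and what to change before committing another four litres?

My best bet is variable N-glycosylation, with incomplete TEV cleavage on top. Sf9 glycans are mostly neutral, so they explain the doublet better than the three Mono Q peaks. Hold off on the four litres and test what you have.

Run each Q peak with and without denaturing PNGase F, beside uncut protein, and blot for the tag. Send the same samples for intact mass if you can.

1. If PNGase F collapses the doublet, it is glycosylation, probably a partly occupied site. Express with about 5 µM kifunensine and trim with Endo H, which won't cut the usual Sf9 paucimannose glycans. Alternatively, mutate the variable asparagine to glutamine and check secretion and activity.

2. If the upper band retains the tag, cleavage is incomplete, which also changes the charge. Use TEV at 1:20 by mass, with 3 mM reduced and 0.3 mM oxidised glutathione to protect disulfides, then pass it back over nickel.

3. If neither applies, suspect ragged ends from proteolysis. Harvest at 48 to 60 h with viability above about 90%, add inhibitors (avoiding PMSF and AEBSF, which can modify the catalytic serine), and trim floppy termini from the construct.

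4. If the charge forms persist, look for phosphorylation (80 Da steps, try phosphatase) or deamidation (work cold, quickly and near pH 7).

Pilot the fix in 50 to 100 mL. At scale, run nickel, TEV plus Endo H if needed, reverse nickel, a shallow Mono Q gradient over 30 to 40 column volumes, and SEC. Keep the Q peaks separate for crystallisation.

Mostly precipitate also suggests that 12 mg/mL is too high, so rescreen your best existing peak at 5 to 6 mg/mL, in a buffer chosen by thermal shift. If homogeneous material still fails, try a bound inhibitor, in situ proteolysis or microseeding from anything crystalline in the old drops.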